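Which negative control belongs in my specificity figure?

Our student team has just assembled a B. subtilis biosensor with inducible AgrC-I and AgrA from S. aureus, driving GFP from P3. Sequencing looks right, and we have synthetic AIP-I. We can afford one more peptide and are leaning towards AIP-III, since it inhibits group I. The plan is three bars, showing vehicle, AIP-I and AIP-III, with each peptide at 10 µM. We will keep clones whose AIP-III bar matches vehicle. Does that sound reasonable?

That rule could make you discard working clones. Although AIP-III inhibits AgrC-I in S. aureus, it can activate the same receptor in B. subtilis. Expect its bar to reach about two thirds of the way from vehicle to AIP-I.

Buy AIP-II for the contrast. It should stay low and may drop beneath vehicle, possibly through inverse agonism. Your caption should claim discrimination between AIP-I and AIP-II only.

Before screening, measure blank-corrected GFP per OD600 in uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. Induction alone can make cells so bright that AIP-I barely doubles the signal, mainly because AgrA has basal activity. If that happens, check an AgrA-only strain and titrate the inducer, rechecking growth and peptide responses.

Scale results as (sample − vehicle)/(AIP-I − vehicle), using induced cells throughout and leaving negatives in. Pilot this first, since the expectations rest on few constructs. If you later classify unknown peptides, also compete them against AIP-I and verify their effects in an S. aureus reporter.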